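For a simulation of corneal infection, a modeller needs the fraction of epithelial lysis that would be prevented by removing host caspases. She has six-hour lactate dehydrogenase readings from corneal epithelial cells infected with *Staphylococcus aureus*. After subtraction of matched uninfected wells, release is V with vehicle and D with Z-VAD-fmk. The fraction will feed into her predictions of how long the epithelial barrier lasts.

Most people would enter 1 − D/V. However, Z-VAD-fmk also inhibits bacterial staphopain A, which promotes apoptosis-like death without affecting early bacterial counts.

Let c be the fraction prevented by blocking caspases, and s the fraction of the remainder prevented by staphopain inhibition. Assuming complete caspase blockade and no other targets, D = V(1 − c)(1 − s), so c = 1 − D/[V(1 − s)].

Because s is unknown inside cells, c could lie anywhere from zero to 1 − D/V. She should instead measure c as 1 − (caspase-knockout release / parental release), using background-corrected, drug-free infections.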